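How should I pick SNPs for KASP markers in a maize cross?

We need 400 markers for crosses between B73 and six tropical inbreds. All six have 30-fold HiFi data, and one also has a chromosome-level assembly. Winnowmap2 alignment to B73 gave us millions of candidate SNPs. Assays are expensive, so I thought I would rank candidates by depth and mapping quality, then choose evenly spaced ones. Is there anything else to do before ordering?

Best answer: Find out how many candidates are real. Tropical lines carry plenty of DNA that B73 does not. Reads from it pile onto related repeats, sometimes at mapping quality 60 within confident regions. Around half your SNPs could be false, and your ranking could favor them. Use the assembled line to check.

1. Establish the true variants. Align its assembly to B73 with minimap2's asm5 preset, reserving asm20 for potato-like divergence. Retain regions that are one-to-one in every assembled haplotype. Verify variants against read k-mers, aiming for over 99% support.

2. Map the reads with minimap2 as well. Expect it to beat Winnowmap2 here, although they are level on human data. The evidence is narrow, and step 1 may favor minimap2, so keep both in the comparison.

3. Run GATK HaplotypeCaller at ploidy 2. Discard calls with quality by depth under 2, or under 5 for one-base indels.

4. For each aligner at several depths, calculate precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels, and allele detection from correct genotypes.

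5. Inspect the mistakes. Correct alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts. Dense patches of false SNVs despite high recall suggest misplaced reads.

6. Run the decisive test. Simulate about 10-fold and 30-fold coverage from the assembly. Repeat the pipeline with all reads, and with only those having more than half their bases from one-to-one regions. If misplaced reads are to blame, the filtered runs regain precision and extra depth stops hurting. Some recall may be lost.

7. If so, experiment with tighter masks, a closer reference or a pangenome including tropical haplotypes. These remedies are unproven, so benchmark each.

For the assembled parent, order markers that its assembly confirms. For the other five, use the best pipeline, avoid dense SNP patches, and try a small batch of assays first.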